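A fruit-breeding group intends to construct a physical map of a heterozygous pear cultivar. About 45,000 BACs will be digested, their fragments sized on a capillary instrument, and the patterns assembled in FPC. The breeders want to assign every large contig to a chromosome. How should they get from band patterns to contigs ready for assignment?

A fingerprint arises when a clone is cut into fragments and reduced to a list of their sizes. FPC joins clones whose lists agree too well for chance at a chosen cutoff, and labels those fitting the consensus poorly as questionable (Q). A join thus records band sharing, with no direct information about chromosomes.

The DQer asks the same question at stricter cutoffs. It follows that a false join with strong band sharing can survive. In heterozygous grapevine, chimeras can form before end-merging, often retain about 20% or more Q clones, and mostly persist at 1e-60. For pear this is a risk to check, and neither tightening the cutoff nor auditing merges can exclude it.

The deciding evidence must therefore come from outside the fingerprints.

1. Obtain positions from mapped markers or BAC end sequences. Mask repeats in the ends and align them to a reference at 90% identity over 80% of length, allowing fewer than 5 hits.
2. Since both ends belong to one insert, count a clone only when they match less than 300 kbp apart in consistent orientation.
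3. Since one clone can mislead, require at least two on one chromosome and two others on another to call a chimera. Misjoins within a chromosome escape this rule.
4. Calculate Q clones divided by total clones. Laboratories differ on how well this predicts chimerism, so compare chimera rates between contigs at 0.20 or above and low-Q contigs. Match size and anchor count, since more anchors give more chances to expose a conflict. You need more than a handful of chimeras.
5. If the high-Q group is clearly worse, try ordering inspections by Q fraction. If not, screen broadly.
6. Find each false join in the pre-merge build to identify which stage to audit.
7. Rebuild confirmed chimeras at 1e-60, and split the survivors manually by their anchors, never by Q fraction alone. Assign each piece once it maps to a single region.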